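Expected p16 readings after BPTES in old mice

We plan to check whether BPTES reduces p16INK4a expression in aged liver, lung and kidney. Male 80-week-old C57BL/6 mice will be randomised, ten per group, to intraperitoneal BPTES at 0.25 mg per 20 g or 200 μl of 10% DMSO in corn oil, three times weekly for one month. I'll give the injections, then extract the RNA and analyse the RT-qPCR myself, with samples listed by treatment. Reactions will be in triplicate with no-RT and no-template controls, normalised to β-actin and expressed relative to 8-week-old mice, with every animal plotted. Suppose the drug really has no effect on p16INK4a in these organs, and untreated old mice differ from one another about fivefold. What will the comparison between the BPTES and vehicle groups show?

With no drug effect, randomisation makes the two groups samples of the same population, and both receive the same injections and vehicle. A fivefold range spans about 2.3 PCR cycles, suggesting a standard deviation of roughly 0.75 cycles. With ten mice per group, the standard error of the difference is about 0.34 cycles, giving a rough 95% margin of 1.6-fold in either direction. Triplicate wells do not reduce this biological scatter.

Knowing the treatments could influence handling or analysis. To create a convincing effect, however, that influence would have to shift one group by about 0.7 cycles relative to the other after β-actin normalisation. Ct values are instrument readings, a common threshold applies to both groups, and normalisation removes most differences in RNA input. Selectively dropping extreme mice could matter, but every animal will be plotted. Bias of the required size is therefore unlikely.

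Chance is the more realistic source of an apparent effect. Testing three organs separately at 0.05 gives up to roughly a 14% chance of at least one nominally significant difference, which could point either way.

The comparison will most likely show broadly overlapping BPTES and vehicle values, with no significant difference in liver, lung or kidney. Both groups should lie well above the 8-week-old reference. Their geometric means may differ by roughly 20–30% through sampling alone, with no reliable direction. This would argue against a large reduction, such as a halving, while leaving a modest one unresolved.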